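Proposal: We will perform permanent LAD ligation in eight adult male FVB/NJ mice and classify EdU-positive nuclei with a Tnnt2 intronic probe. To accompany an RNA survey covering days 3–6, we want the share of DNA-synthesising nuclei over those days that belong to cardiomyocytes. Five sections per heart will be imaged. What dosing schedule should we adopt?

Review: Scoring slow cells alongside fast ones soon after a stimulus can turn a delay into an apparent inability. Indeed, cardiomyocyte synthesis in these mice peaks around days 12–15, and first-week labelling shows about a tenth of that or less. But this misleads only when the early figure is taken to represent the whole response.

You are asking who replicates during days 3–6. The later rise will presumably be coming, yet it cannot change what happened on those days. A tiny cardiomyocyte share would be the correct answer.

Use ordinary first-week labelling. Give 200 µg EdU intraperitoneally daily on days 3–6 and harvest a few hours after the last dose. For each mouse and zone, divide the double-positive nuclei by all EdU-positive nuclei, and report that share for days 3–6.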